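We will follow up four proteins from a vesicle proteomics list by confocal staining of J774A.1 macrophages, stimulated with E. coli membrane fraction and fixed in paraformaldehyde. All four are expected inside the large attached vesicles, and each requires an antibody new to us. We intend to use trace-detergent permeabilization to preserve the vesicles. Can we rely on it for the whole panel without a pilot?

No, because successful staining is established for only one antibody target. Each antibody will be piloted using 0.0015% SDS plus 0.0006% Triton X-100 in PBS for 8 minutes at room temperature, followed by gentle, detergent-free washes. Internal signal will be judged against isotype and no-detergent controls.

For weak signals, we will first try small detergent increases, recounting vesicles before and after staining and staying well below 0.01% SDS plus 0.004% Triton, which detaches them. As mild processing also loses many, positive-vesicle counts will be reported as lower bounds.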